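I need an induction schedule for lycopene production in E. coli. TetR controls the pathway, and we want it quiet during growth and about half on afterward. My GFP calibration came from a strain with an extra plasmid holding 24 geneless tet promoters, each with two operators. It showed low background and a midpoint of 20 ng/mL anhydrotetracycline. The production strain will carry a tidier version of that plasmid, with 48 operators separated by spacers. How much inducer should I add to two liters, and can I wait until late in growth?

The tempting answer is 40 µg, but that uses a calibration for a plasmid you are replacing. Operators standing alone withdraw more TetR than an equal number inside promoters, even when those promoters drive nothing. Your new strain should respond at lower concentrations, so 20 ng/mL will probably overshoot. More seriously, it should leak more and have a smaller induction ratio. The pathway could run throughout growth, however late you add inducer. Settle the array before the schedule.

1. Prepare versions with 6, 12, 24 and 48 operators. Give them varied 10–30 bp spacers and a downstream terminator, and exclude sigma factor binding elements.
2. Put each into your production host with the GFP reporter. Include the old plasmid and the empty backbone. Record sites per cell as repeats × operators per repeat × plasmid copies.
3. In production medium, at your intended induction density, test zero inducer and twofold dilutions from saturation to well under 1 ng/mL.
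4. Fit f(I) = αk + kIⁿ/(Kⁿ + Iⁿ), with dose I, background αk, amplitude k, midpoint K and steepness n. A nearly flat curve supplies no usable K.
5. Graph background, fold induction and K against site count, marking the promoter array separately. Take the shortest array that is sensitive enough and acceptably quiet. Evidence for the bare operators' advantage comes from a narrow set of conditions, and no established factor can replace this measurement.
6. Use that array's K for half induction. The dose in micrograms is K in ng/mL multiplied by the volume in liters, so you need 2 × K.
7. Confirm the dose in a small production culture, and check an uninduced one for pigment. Digest the plasmid after passaging to detect lost repeats, and check the reporter strain by cytometry for uneven induction.

If the uninduced culture stays pale and grows normally, late induction is reasonable.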